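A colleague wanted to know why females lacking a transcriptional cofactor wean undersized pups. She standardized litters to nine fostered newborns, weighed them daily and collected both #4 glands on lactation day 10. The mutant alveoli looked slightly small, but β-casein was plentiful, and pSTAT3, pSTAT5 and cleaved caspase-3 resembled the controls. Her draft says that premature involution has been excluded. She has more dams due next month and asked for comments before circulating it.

The draft should say that involution was not detected in #4. Pup weight depends on five pairs of glands that can regress separately, and severe involution in thoracic #3 is compatible with everything on her slides. Taking both #4 glands still samples a single position. Plentiful β-casein does not close the gap, since staining does not measure milk delivered.

The essential repair is to analyze #3 alongside #4 in every dam of the next cohort.

She should keep a record of suckled teats and dead pups, then inspect and photograph all five pairs in place at dissection. She should weigh #3 and #4 individually and also take any abnormal gland with a matching control. A tiny or unsuckled gland stays in the analysis, and no position is mixed with or replaced by another.

One side should be fixed and the other snap-frozen, using the same sides in both genotypes. If left and right differ visibly, each gland should be divided between the two treatments. Frozen #3 must be free of muscle, and frozen #4 free of its lymph node.

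Both positions then need her four stains, plus alveolar abundance and nuclei per area. Genotypes are compared position by position, with the dam as the unit. A claim that the defect is regional requires showing that the within-dam difference between #3 and #4 varies with genotype.

Depleted alveoli with increased pSTAT3 and cell death and weakened pSTAT5 would overturn her conclusion. She would then need the nursing records to judge whether abandonment or pup loss came first, and virgin and late-pregnant tissue to see whether that gland formed properly.

Her conclusion may survive, as the evidence for regional involution is narrow and gives no estimate of its frequency. Finding both positions normal would justify moving on to milk quality, let-down and maternal behavior.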